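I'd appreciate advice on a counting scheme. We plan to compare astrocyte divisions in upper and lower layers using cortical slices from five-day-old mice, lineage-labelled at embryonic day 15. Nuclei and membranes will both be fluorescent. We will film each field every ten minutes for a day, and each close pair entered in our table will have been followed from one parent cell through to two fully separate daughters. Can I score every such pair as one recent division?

Yes, go ahead. Adjacent sisters are a poor guide to recent division when all you have is a snapshot. In fixed mouse cortex, they stay common up to three weeks of age although proliferation wanes, so their proximity gives no birth date. Your pairs come with a recording of the parent dividing and the daughters splitting completely. You know when each arose, and you need no extra proliferation marker to establish it.

Log one event per dividing parent, with its time and layer. Once a pair is logged, do not count it again in later frames, however long the daughters remain together. For each depth, divide the number of events by the total hours for which labelled astrocytes were tracked, summed over cells. This allows for fields with different cell numbers and for cells that drift out of view.

Keep the imaging conditions the same at both depths and treat each mouse as a replicate. Then compare the upper-layer and lower-layer rates in your slices directly from those counts.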